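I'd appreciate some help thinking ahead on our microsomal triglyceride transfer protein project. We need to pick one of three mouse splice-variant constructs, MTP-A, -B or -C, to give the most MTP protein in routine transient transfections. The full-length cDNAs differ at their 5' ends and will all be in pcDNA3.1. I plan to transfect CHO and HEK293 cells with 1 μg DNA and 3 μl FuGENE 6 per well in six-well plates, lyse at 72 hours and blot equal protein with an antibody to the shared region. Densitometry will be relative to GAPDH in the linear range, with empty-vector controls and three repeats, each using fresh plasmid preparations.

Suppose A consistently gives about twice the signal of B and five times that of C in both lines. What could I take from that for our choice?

The first consideration is whether the DNA and FuGENE deliver the three constructs equally. Plasmids sharing a backbone and differing only at the insert's 5' end should form very similar complexes. Preparation quality can alter transfection, but it would have to favour A twofold to fivefold across fresh preparations and two cell lines, which is unlikely. The different 5' ends could well change mRNA abundance as well as translation. However, either effect belongs to the construct and will recur in routine use, so it counts towards the desired yield.

Lysis and detection come next. Different N-termini could affect targeting or processing, and MTP relies on endogenous protein disulfide isomerase to stay soluble in the endoplasmic reticulum. For extraction to reverse the ranking, at least half of B or four-fifths of C would have to be selectively lost. That is improbable with ordinary detergent lysis of nearly identical proteins. After SDS denaturation, they should transfer alike and present the shared epitope equally. Empty-vector lanes account for endogenous signal, and GAPDH is unlikely to shift severalfold between such similar transfections at equal protein loading.

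The result would therefore support choosing MTP-A. Under these conditions, at 72 hours in CHO and HEK293 cells, it gives about twice as much MTP protein as B and five times as much as C. The experiment would not show whether translation, mRNA level or protein turnover causes the difference, but the choice does not depend on knowing that.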